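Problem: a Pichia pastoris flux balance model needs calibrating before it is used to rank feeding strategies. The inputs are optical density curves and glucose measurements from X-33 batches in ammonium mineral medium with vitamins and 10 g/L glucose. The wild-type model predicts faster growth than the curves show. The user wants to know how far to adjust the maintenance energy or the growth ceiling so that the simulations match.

**Likely cause.** The calibration rate may be limited by histidine synthesis. X-33 is supplied as wild type but has a weakened His4 (C557G), whereas the model assumes a fully working pathway. Tuning maintenance would misrepresent that defect as an energy cost in every feeding simulation.

**Remedy.** Remeasure growth before changing parameters.

1. For a wild-type model, collect data from Y-11430 (CBS7435). X-33 also inherits over 70 other mutations from GS115, which histidine cannot offset.
2. For an X-33 process, put filter-sterilized L-histidine in both seed and batch media. About 5 g/L of dry cells at 10–15 mg/g calls for up to 75 mg/L.
3. Sample replicates with 0, 75 and 150 mg/L hourly, and fit exponential-phase ln(OD) against time. Raise the dose until doubling it adds nothing to µ.
4. Recalibrate with the supplemented growth and glucose data. Allow histidine uptake, bounded by measured consumption or biomass demand, and record strain and dose.

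**Check.** How much of the mismatch this explains cannot be predicted, so calculate 1 − µ(without)/µ(with). Rescale the histidine for denser fed-batch cultures.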